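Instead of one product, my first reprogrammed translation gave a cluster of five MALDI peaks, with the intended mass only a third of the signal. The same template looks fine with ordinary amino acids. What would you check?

Most likely your charged tRNA is running short, letting natural substrates compete for the reassigned codon. First calculate each peak's difference from the intended mass, since that usually identifies the cause.

1. A mass matching a natural residue at that position indicates misincorporation. Omit the displaced amino acid and its synthetase if you can, along with any amino acids the peptide doesn't need. Check acylation, and try 25 to 50 µM freshly charged tRNA if you precharge it.
2. Lighter peaks matching truncations or deletions suggest slow incorporation. More charged tRNA helps here too, as can 10 to 20 µM EF-Tu.
3. Peaks 22 or 38 Da heavy are sodium or potassium adducts, and 16 Da heavy usually means oxidation. These may all be your intended product, so desalt on a C18 tip and respot with fresh matrix before repeating anything.
4. Other shifts may come from the monomer, through an impurity, a retained protecting group or a side reaction. Check the stock by LC-MS and repurify if needed.

The most useful next experiment compares no added tRNA, uncharged tRNA, and charged tRNA at your current and double concentrations. Peaks present without it come from background decoding or stalling. Any that appear on adding uncharged tRNA suggest a synthetase is charging it, so change the tRNA body. If you reassigned several codons, test them singly, and move any stubborn one to another codon box.

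If you are splitting a codon box in an E. coli system, native tRNAs left in that box can invade a transcript's codon. Should their amino acid keep appearing there, try transcripts for the whole box, ideally with hyperaccurate S12 ribosomes, and recheck each codon.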